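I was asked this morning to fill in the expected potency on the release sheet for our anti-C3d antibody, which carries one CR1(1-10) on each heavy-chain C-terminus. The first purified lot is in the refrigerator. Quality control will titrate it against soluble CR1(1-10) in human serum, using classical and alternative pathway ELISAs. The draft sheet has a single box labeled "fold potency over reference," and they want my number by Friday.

Two tethered CR1 units will be meeting clustered C3b in the alternative-pathway wells. Once one binds, the other can probably grab a neighbor, an advantage the C4b-based classical convertase doesn't seem to offer. So I need two boxes. For each pathway I'll divide the monomer's molar IC50 by the fusion's, from the same plate, expecting about 6-12 for alternative and about 2 for classical. Counting domains and writing "2" could fail good material and pass clipped material. My provisional limits will be 4-15 and 1-3, respectively, until verified lots give me better ones.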